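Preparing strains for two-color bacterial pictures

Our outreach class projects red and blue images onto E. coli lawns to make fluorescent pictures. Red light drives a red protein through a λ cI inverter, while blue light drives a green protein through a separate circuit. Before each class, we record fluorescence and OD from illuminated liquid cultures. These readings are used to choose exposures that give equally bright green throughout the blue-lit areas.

1. Map where cI will be abundant. It peaks in areas without red light, where the red protein is off. It can suppress unrelated expression, so green may be dimmest there, although competition for ribosomes would predict the brightest green.
2. Confirm that the green circuit has no cI inverter. Two inverters share their repressor, so strong color would appear only where the lights overlap.
3. Test a grid of both intensities, including zero and very dim red, because little light may be needed to lower cI.
4. At the intended blue exposure, divide background-corrected green fluorescence per OD with red by that without red. Values above one suggest repressor-associated dimming, and values below one suggest burden. Values near one can reflect independence or cancellation.
5. Repeat using the red sensor without its inverter. If green stops following red, the inverter is implicated. This version has a reversed, often weaker response, so it does not equalize burden.
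6. Verify the exposures on a trial lawn, since the effect rests on limited evidence and varies between constructs.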